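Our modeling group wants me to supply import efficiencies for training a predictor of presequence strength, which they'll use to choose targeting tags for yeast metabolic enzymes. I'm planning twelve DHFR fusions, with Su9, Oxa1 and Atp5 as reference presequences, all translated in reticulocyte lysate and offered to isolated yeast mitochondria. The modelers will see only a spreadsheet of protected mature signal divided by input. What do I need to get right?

The predictor will learn whatever my sample preparation puts into that spreadsheet. If I routinely salt out the precursors with ammonium sulfate and take them up in 8 M urea, my Su9 and Oxa1 references will fall while Atp5 rises. Oxa1 will no longer beat Atp5, and the model will be taught that a strong tag and a weak tag are alike.

I couldn't correct that afterward. The cause of the decline is unknown, and the other nine could shift in either direction. Picking each construct's best preparation would be no better, since a test for yield doesn't measure presequence strength.

All twelve must therefore go in untreated. I'll prewarm energized mitochondria that carry Tom70 and Tom71, start each reaction with 1% lysate, and stop them all after the same interval. I won't set out warm dilutions in advance, because Oxa1-DHFR aggregates that way. Proteinase K, input lanes and controls without membrane potential will validate each band. Only values from untreated precursors will go to the modelers.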